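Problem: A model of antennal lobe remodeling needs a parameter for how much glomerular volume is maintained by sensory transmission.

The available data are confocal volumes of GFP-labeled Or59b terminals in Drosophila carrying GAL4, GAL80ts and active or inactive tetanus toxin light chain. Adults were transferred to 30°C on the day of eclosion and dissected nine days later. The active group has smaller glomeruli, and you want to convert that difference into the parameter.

Active toxin can injure axons as well as silence them, most readily in young adults under strong induction. Your difference may contain both effects, and subtracting the inactive control cannot isolate either. Fitting it could build degeneration into the model.

Check: Review the stacks blind for beads, breaks and missing fibers, and withhold these volumes from the fit.

Remedy: Collect new data with less toxin. Maintain both genotypes at 17°C through development and roughly eight days of adulthood, then give about four days at 27.5°C. Support for these settings is limited to one neuron class, and some injury may remain, so examine the axons again. Increase the age or reduce the heat or duration if needed. Use the lowest exposure that still blocks transmission, as judged by projection neuron odor responses.

Calculation: From raw volumes, take 1 − (active median / inactive median). This estimates the fraction of volume that depends on release, potentially including peptide release, over that interval. Do not apply it to newly emerged flies.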